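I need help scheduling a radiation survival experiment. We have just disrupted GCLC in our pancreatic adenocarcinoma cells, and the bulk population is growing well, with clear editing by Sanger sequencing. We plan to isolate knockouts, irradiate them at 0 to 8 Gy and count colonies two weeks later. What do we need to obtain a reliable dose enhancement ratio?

Healthy bulk cultures arise partly because unedited cells support the knockouts. Alone, these die mainly by apoptosis, so ferroptosis blockers fall short, and glutathione ethyl ester may not replenish them.

Clone and assay in **freshly dissolved 3 mM reduced glutathione plus 100 µM β-mercaptoethanol**. Glutathione alone permits four days of growth but almost no colonies, leaving you no baseline. Treat parental cells identically, because thiols can alter radiosensitivity.

Experience differs between labs, so first confirm that unirradiated knockouts form colonies by days 10 and 17.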